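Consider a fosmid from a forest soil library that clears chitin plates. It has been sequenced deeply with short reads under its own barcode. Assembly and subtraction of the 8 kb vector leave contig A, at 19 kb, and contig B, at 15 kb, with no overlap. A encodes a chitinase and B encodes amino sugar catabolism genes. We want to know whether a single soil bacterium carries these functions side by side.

Start with what ligation can make. One fragment joined to one vector, V, gives an ordinary fosmid, which a repeat or coverage gap may split into two contigs. Ligation can also give the circle V, A, V, B, where A and B are independent pieces of soil DNA.

Packaging selects only for a total length of roughly 38 to 52 kb. Here A + B + V is 42 kb and A + B + 2V is 50 kb, so both survive. Short-read assembly then merges identical copies of V, and subtraction removes them. Both histories end in the same two contigs, so simply scaffolding them could join different organisms.

The tests follow from what differs between the circles.

Each backbone has two ends. In reads from before subtraction, vector should therefore adjoin two contig ends for one insert and four for two. Two mixed clones also supply four, so use a restreaked colony.

Each backbone also contributes its own reads. Median vector depth divided by median insert depth should thus be near one or two. Bias blurs this ratio, and pooling without barcodes destroys it. These first two tests are deductions without experimental validation, so check them against the next two.

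A read longer than V can show what lies on both sides of it, which makes long reads the strongest evidence. Assemble the whole circle with vector kept, requiring reads that span each backbone and reach unique sequence at both ends.

Finally, a circle cut n times gives n fragments. An enzyme cutting once per backbone and nowhere else should give one fragment of about 42 kb or two totaling 50 kb.

If reads or a sequenced PCR product join A directly to B, they are one insert. If vector separates them, annotate and classify each alone, allow for truncated edge genes, and subclone to locate the activity. Internal gene order holds in both cases. Until the circle is resolved, report both possibilities and leave linkage unknown.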